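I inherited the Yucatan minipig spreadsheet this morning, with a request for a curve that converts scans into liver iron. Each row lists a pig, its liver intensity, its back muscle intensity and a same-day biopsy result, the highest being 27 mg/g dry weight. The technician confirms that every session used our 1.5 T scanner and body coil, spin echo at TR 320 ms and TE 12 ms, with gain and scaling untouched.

The customary move is to take liver over muscle, but that imports muscle's noise to correct scaling that hasn't moved. At this short TR, with everything under roughly 34 mg/g, I could easily lose precision. I'd only expect a payoff near TR 1200 ms, and not much of one.

So I'll regress ln(iron) directly on mean liver intensity, allowing for repeated pigs, and exponentiate the predictions. The grounds for this are slim, so I'll also predict each pig from the others using both measures and see which lands closer to biopsy.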